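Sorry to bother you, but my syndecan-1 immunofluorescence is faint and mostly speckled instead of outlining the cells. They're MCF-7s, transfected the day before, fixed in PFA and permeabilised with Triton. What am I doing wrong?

The Triton is my first suspect, because it can extract membrane syndecan-1 even after PFA and exposes intracellular vesicles, leaving speckles instead of an outline. If your antibody recognises the ectodomain, fix in 4% PFA for 10 minutes and leave detergent out of every buffer. If it recognises the cytoplasmic tail, use 0.1% saponin instead, keeping it in the antibody solutions and washes.

The transfection could also be responsible. PEI and some cationic lipids bind syndecans' heparan sulfate chains and can cluster them and pull them into endosomes, so the speckles may be real. Use less reagent, change the medium after four to six hours and stain at 48 to 72 hours, or electroporate. Trypsin also removes the ectodomain, so allow two days after plating.

To separate these, stain transfected and untransfected coverslips, each with and without Triton (or Triton versus saponin for a tail antibody), and image at the same exposure. Outlines that return without Triton implicate the detergent, while outlines only in untransfected cells implicate transfection. Include a secondary-only control, and spin the antibodies to remove aggregates.

If everything remains faint, apply an ectodomain antibody to live cells on ice for 30 to 45 minutes, then wash and fix. Add the secondary after fixation, since crosslinking on live cells can itself create speckles.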